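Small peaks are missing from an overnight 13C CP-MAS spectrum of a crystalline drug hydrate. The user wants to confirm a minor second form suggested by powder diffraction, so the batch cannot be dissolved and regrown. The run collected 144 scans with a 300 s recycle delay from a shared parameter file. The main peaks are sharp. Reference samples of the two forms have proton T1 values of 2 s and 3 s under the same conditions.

The likely cause is an unnecessarily long recycle delay. Both forms recover almost fully within 15 s, so the spectrometer spent most of the night idle.

Similar symptoms occur when a solid really has a proton T1 of many minutes. Shortening the delay then saturates the signal, and a robust crystal form may benefit from being milled dry with a small amount of anhydrous copper(II) chloride. The reference values here show that neither form has that problem. Leave the powder untreated, particularly as milling can dehydrate or convert a hydrate, and correct the acquisition.

1. Base the delay on the slower form. Multiplying 3 s by 1.3 gives about 4 s, which is close to optimal for both.
2. Confirm that the probe can tolerate the decoupling at this repetition rate. Use a tightly capped rotor and temperature control to limit water loss.
3. Collect 144 scans at the new delay, which takes about ten minutes. Expect the main peaks to retain roughly three quarters or more of their previous height. If they are much weaker, check the tuning and measure saturation recovery on the batch itself.
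4. Repeat the twelve-hour run. It now holds about 10,800 scans, or 75 times as many. After allowing for partial recovery, expect six to seven times the signal-to-noise.
5. Compare the result with spectra of both references. Look for at least two resolved peaks of the minor form, and exclude spinning sidebands.
6. If amounts are needed, divide each area by 1 − exp(−t/T1), using the delay t and that form's T1. Calibrate cross-polarization efficiency with a known mixture.
7. Compare early and late portions of the run to confirm that spinning did not change the sample.

If the small peaks are still missing, report a detection limit and re-examine the diffraction assignment.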